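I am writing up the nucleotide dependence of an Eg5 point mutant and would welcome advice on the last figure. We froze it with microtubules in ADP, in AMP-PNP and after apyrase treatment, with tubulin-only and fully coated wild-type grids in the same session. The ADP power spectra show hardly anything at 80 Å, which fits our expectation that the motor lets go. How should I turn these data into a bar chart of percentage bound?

Build the bars from motor density in real-space averages, and hold off on saying that ADP releases this mutant. Heads that stay attached but rock about also lose their 80 Å signal, and a mutation can break the usual link between nucleotide and affinity.

For each condition, align and add up segments from all intact microtubules, however bare they look. Keep defocus and protofilament number comparable. Collapse each sum along the filament, normalize to the wall, and total the density in an outer zone broad enough to hold displaced heads. Calling that total M, plot 100 × (M − M_bare)/(M_saturated − M_bare), and resample micrographs for error bars. This estimate has had little validation, so see how reproducible it is across your fully coated grids.

Show the layer lines in their own panel. If ADP retains plenty of outer density, describe the motor as bound but disordered.

Before submitting, run a pelleting assay in the same ADP buffer, with and without microtubules. It can detect heads too mobile to appear in any average. Claim release only if density and pelleting are both low.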